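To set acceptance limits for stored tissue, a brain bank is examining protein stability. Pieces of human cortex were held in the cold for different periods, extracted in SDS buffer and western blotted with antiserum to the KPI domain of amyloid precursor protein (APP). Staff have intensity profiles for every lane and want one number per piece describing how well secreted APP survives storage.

Each profile adds together everything the antiserum binds. One contributor can be a band near 100 kDa, conceivably immature APP or APLP2, that lacks reactivity with antibodies to secreted sAPPα and sAPPβ. Its stability would distort the total. Since its occurrence is sparsely documented, run both antibodies on your extracts, and integrate only the upper KPI band aligned with their upper signals. SDS also releases full-length APP, which can migrate at that same position. It follows that this number tracks the whole APP-KPI pool, while survival of secreted forms requires cleavage-specific measurements.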